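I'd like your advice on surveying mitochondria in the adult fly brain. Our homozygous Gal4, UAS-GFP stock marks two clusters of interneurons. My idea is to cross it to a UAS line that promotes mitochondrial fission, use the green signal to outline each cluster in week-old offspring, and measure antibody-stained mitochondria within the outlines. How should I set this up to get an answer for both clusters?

First find out whether both clusters survive the drop to one copy as visible labels. In third instar larvae, one RRa-Gal4 driver-GFP chromosome marks essentially only the motor neuron aCC, while two add RP2. That result differs between labs, and for your driver it is only a risk. Image age-matched heterozygotes and homozygotes at identical settings, and use homozygotes to outline any cluster that needs them. Unlabeled cells may still express the fission construct, so test its action in each cluster directly. Keep the cross wherever it works, and elsewhere try two driver copies and retest.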